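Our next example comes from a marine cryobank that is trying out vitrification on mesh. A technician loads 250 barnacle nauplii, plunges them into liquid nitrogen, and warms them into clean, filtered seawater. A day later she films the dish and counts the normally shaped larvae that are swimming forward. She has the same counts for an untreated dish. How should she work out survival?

With coral larvae, you would hesitate here. Those soft, ciliated bodies can apparently crack during vitrification and warming into pieces that pass for small larvae, so you would compare volumes with controls before trusting a count. But these are barnacle nauplii. A nauplius has an exoskeleton and rows with jointed limbs, and breaking one cannot give you two normally shaped swimmers. Each swimmer is therefore one of the animals she loaded. She should divide her count by 250, multiply by 100, and report that as 24-hour survival beside the untreated value.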